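How can two different binding tests miss the same thing? I've been reading about sugar-binding proteins. Tethering a sugar blocks one end, while competition reports only on the site holding the reporter. A separate pocket that needs the free end escapes both. So tests can look unrelated and still be defeated by a single fact.

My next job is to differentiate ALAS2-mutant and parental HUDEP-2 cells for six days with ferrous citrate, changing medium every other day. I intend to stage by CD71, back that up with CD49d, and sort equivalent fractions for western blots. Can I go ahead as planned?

An iron-uptake receptor and an integrin look as unrelated as tethering and competition. But I'd be trusting both to keep their normal calibration, and disturbed heme metabolism could be my hidden pocket. In these mutants both can fall while the cells stay less mature. The evidence is slim, and iron overload only a proposed explanation, but I could mistake impairment for a head start.

I shouldn't count CD49d as independent support. I'll let blinded May-Grünwald-Giemsa cytospins decide, going by nuclei and cell size. I'll add a 1 mM 5-aminolevulinic acid arm, which should mature better if heme is the problem. For the blots, I'll replace sorting with parental cells from about day 4.5, after checking that they look no more mature than day 6 mutants.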